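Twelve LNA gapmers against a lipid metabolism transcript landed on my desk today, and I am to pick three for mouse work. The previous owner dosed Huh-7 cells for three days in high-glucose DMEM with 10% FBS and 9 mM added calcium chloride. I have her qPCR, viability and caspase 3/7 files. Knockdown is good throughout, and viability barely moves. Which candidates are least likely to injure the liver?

I cannot choose yet. Knockdown tells me that the oligos got in, but Huh-7 cells fed glucose can live on glycolysis and tolerate the mitochondrial injury that seems to contribute to gapmer toxicity. I need them to depend on respiration.

I will repeat the dosing in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂, beside matched glucose plates. Our low-glucose bottle will not do, since it still holds about 5.5 mM. I will titrate to 3 µM, include known hepatotoxic and tolerated gapmers, and sample from day two to day five. After subtracting blanks, I will divide each signal by that of oligo-free wells with the same sugar and calcium.

The run counts only if untreated galactose cells stay healthy and my controls separate. Those controls will set my cutoffs. Any candidate causing dose-dependent death or caspase activation in galactose gets flagged, however clean it looked before.

The gapmer evidence for this is thin, so I will check it against our compounds with known mouse outcomes before trusting a ranking.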